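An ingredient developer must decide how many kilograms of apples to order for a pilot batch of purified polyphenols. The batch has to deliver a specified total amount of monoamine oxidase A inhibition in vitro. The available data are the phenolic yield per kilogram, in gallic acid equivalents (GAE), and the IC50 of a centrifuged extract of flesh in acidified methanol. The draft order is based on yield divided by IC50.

That ratio assumes all the activity follows the phenolics through purification. Yet thaumatin-like protein also survives extraction, and its fraction inhibits the enzyme.

Let r be moles of protein per mole of GAE. A well dosed at concentration C in GAE also receives protein at C × r. At the crude IC50, the mixture supplies one half-inhibitory dose. If doses add, then:

Protein share = crude IC50 × r ÷ protein IC50.

Crude data cannot supply the denominator, so separation is necessary. Look for the roughly 33 kDa band by Coomassie-stained SDS-PAGE, then isolate the protein by non-denaturing gel filtration. Collect beyond one column volume for the slow phenolics, recover the remainder with NaOH and neutralise promptly. Confirm that these pools lack the band. Measure GAE and protein, cross-checking Bradford against the gel, and assay everything against matched blanks.

Additivity can fail, and separated phenolics may even be more potent than crude extract. Therefore, size the order from the recovered yield and measured IC50 of the protein-free material. The evidence covers only one cultivar, so test the apples being purchased.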